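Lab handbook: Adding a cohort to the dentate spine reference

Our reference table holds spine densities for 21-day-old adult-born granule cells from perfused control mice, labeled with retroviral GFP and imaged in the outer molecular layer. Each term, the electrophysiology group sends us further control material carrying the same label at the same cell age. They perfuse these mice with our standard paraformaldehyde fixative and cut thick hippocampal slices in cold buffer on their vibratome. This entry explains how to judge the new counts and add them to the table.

Material from a recording lab needs separate treatment when immature granule cells have been patched and filled in living slices before fixation. Those cells can show roughly half the usual density even when brightly labeled, possibly because young spines retract, and their counts must never be pooled with perfused ones. The slices described here are cut from brains that are already fixed, so that concern does not apply. Compare them directly with the reference.

1. Log the fixation, cell age, strain and animal age for each mouse. These details let later users choose a baseline that matches their experiment.
2. Select dendrites in the outer molecular layer, at the same imaging depth as the reference. Density can vary between layers, and fine spines become harder to resolve deep in a thick slice.
3. Use the standard objective and voxel size, and confirm that GFP brightness is comparable with the reference images. A dim label can hide thin spines even in well-preserved tissue.
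4. Mix coded new stacks with a few reference stacks and count them by the same rules. This reveals any drift in how the observer scores protrusions.
5. Divide spine number by traced dendritic length, then average by cell and by mouse. Segments from one animal are not independent samples.
6. Compare the unscaled mouse means with the reference distribution. Expect agreement within ordinary variation between animals, because both sets share a preparation. A conversion factor would create a false difference.
7. If the cohort is clearly shifted, review perfusion quality, labeling, cell age and layer. Retraction during cutting cannot explain a shift, since the cells were fixed by then.
8. Add all technically sound values to the table with a cohort identifier. The identifier keeps batch differences traceable after pooling.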